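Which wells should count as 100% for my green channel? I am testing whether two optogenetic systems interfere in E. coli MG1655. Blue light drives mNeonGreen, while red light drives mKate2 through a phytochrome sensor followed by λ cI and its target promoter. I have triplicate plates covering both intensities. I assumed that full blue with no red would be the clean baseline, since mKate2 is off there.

The cI stage is what matters here, because your proposed baseline is where that repressor peaks. It can lower mNeonGreen even without a designed binding site, so red may push green above your "100%" despite the extra protein load.

Annotate wells by expected cI level. At fixed inducing blue, calculate R = green with red / green without red, using background-corrected fluorescence per OD. R above one suggests repressor-associated suppression, whereas burden predicts R below one. This has been shown in only one strain, so repeat without the inverter and see whether the dependence disappears.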